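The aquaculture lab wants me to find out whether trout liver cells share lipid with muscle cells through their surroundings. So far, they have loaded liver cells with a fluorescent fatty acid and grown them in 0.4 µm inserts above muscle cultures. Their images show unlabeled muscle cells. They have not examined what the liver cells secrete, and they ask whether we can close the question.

I can't close it, because the membrane might be blocking large vesicles or droplets. Alongside fresh inserts, I'll test medium conditioned for about 24 hours by labeled, washed liver cells. I'll remove cells at 300 × g for five minutes, keep floating fat, and apply it fresh and unfiltered, imaging at 6 and 24 hours. Uptake above a final-wash control would show that contact is unnecessary. If inserts still fail, a large carrier is plausible but unproven, so I'll check whether 0.4 µm filtration removes the activity.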